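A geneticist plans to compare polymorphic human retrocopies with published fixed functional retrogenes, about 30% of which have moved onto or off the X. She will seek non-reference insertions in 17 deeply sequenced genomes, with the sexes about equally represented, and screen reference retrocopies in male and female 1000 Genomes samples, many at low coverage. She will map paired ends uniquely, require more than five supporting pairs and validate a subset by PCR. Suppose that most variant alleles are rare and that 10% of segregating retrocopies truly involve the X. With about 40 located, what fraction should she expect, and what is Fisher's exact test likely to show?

My first worry is that males have half the read depth on the X, so X-linked variants might miss the threshold of more than five pairs. But the relevant depth is per variant copy. A rare autosomal allele is almost always heterozygous, so it has one copy, just like an X-linked allele in a male or a heterozygous female. All yield about the same number of supporting pairs. Low coverage therefore loses them about equally, and the deep genomes should clear the threshold comfortably.

She does sample only three X chromosomes for every four copies of an autosome. That could reduce discovery of rare variants on the X by up to a quarter, while leaving copies that moved from the X to autosomes unaffected. At worst, 10% becomes roughly 8%. Making a true 30% look like 10% would require losing about three quarters of X-related events, far beyond this effect.

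I would expect about 8–10%, or three to four of the 40. Fisher's test will probably show a significant deficit relative to fixed retrogenes. If the published set contains around 100, p would be roughly 0.005–0.02, although a smaller set or a chance count of six or seven could miss significance. The deficit would reflect a real difference.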